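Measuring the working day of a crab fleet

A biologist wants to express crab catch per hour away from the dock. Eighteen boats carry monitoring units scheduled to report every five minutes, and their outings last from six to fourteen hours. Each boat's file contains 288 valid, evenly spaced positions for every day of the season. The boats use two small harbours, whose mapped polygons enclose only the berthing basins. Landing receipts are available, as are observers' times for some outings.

The usual approach is to start a trip when the track leaves a port polygon and end it when the track returns. Its flaw is that it needs records inside the polygon. When a unit falls silent through a port call, two trips merge, and the call must be inferred from distance, speed, gap length and landings.

Here, however, a day holds 288 five-minute intervals, and every one has its position. There is no silence in which a call could hide. The polygon rule is right for these data, and the work proceeds as usual.

First, screen for positions implying speeds that the boats cannot reach. This is routine cleaning, since a stray point could create a false crossing.

Second, sort each boat's records by time and label them as inside or outside a harbour polygon. A run of outside records between two inside records is one candidate trip.

Third, assign the times. Place departure between the last inside record and the first outside record, and place arrival between the corresponding pair on return. The midpoint is adequate, because it lies within two and a half minutes of the crossing. These polygons enclose only the basins, so the remaining run to the berth is slight. It can be added as distance divided by speed.

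Fourth, discard candidates of about four records or fewer. These typically come from a boat moving back and forth across the boundary, and they cannot be confused with a six-hour outing.

Fifth, subtract departure from arrival, and attach each receipt by boat and date to obtain catch per hour.

Finally, compare the durations with the observers' times, allowing about two reporting intervals, or ten minutes. Plot any larger disagreement before deciding which source is wrong, since handwritten times contain mistakes too. Look over any unusually long outing, and then report the durations as calculated.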